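To find out whether the enzyme APE1 can cut a damaged site in DNA, you mix the two and look for fragments. In standard buffer, sites carrying a peptide seem resistant. Lower the magnesium and the pH, and they are slowly cut. Nobody knows why.

Now take bacteria that indole protects against an antibiotic. A mutant tested at the usual indole dose seems to have lost that protection, yet regains it at another dose, possibly because the mutation rebalances stress and defence. The chemistry is unrelated, but both tests borrow a setting from one candidate and misjudge another.

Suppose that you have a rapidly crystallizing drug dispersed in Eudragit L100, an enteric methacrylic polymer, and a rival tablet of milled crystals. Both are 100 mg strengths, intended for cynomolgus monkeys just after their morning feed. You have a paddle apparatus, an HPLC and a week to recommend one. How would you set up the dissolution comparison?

You'll be tempted by the standard fed medium, FeSSIF-V2 at pH 5.8. That is your borrowed buffer, your borrowed dose. One tablet depends on a polymer that dissolves only as acidity falls, and the monkey's fed intestine reportedly covers about pH 5–6. A reading near the top could overrate that tablet. And where our two colleagues needed just one condition that worked, you need performance across the whole interval.

We know that dispersions in another enteric polymer, HPMCAS-HF, can look excellent at 5.8 and fail at 5.0–5.5, probably because the trapped drug crystallizes. For your polymer that is a suspicion, and its threshold may differ. So prepare the medium at pH 5.0, 5.5, 5.8 and 6.0, changing nothing else. Run both tablets in triplicate for five hours at 75 rpm, then look for crystals in what remains. If the dispersion fails to supersaturate at the acidic end and has crystallized, report that food may make exposure lower and much later.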